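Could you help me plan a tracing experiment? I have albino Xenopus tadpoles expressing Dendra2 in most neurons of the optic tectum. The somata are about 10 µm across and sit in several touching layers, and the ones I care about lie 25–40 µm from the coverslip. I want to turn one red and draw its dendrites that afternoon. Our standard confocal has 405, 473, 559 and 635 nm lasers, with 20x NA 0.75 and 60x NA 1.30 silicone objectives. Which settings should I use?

Convert with the 473 and 635 nm lasers on together, through the NA 1.30 lens. Blue light puts Dendra2 into a brief intermediate state that red light then converts. This primed conversion stays within roughly 4–8 µm axially and needs no added optics. Your 405 nm line would redden the layers above and below, even at low power.

Choose your shallowest suitable neuron, because the zone widens with depth. Measure power at the sample, setting blue to 2–4 µW and red to 1–2 mW, about 1:500. At the fastest speed, around 2 µs per pixel, scan a 4–5 µm circle centered inside the soma for several seconds to a minute. Check with 559 nm excitation between bouts. If the cell is dim, scan longer, since extra blue power bleaches it.

Those widths come from gels, and the evidence in animals is limited to zebrafish examples, so confirm in side views of a z-stack that only one tadpole neuron is red. Then allow 2–4 hours for the dendrites to fill.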